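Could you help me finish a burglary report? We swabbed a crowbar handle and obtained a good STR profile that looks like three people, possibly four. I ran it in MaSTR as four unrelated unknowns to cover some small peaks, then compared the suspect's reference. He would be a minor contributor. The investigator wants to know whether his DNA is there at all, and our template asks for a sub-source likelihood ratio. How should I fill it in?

Report the Overall LR by name, even though it has been labelled "sub-sub-source". First confirm that your version defines it as (1/N) × Σᵢ Πₗ LR(i,l): multiply across loci l with the suspect fixed in position i, then average over the N positions. That addresses whether he contributed at all.

The Simple LR, labelled "sub-source", ignores position and can run orders of magnitude higher for minors. If four contributors is one too many, expect it to exceed 1 even for non-contributors. Rerun with three, and disclose any change in conclusion.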